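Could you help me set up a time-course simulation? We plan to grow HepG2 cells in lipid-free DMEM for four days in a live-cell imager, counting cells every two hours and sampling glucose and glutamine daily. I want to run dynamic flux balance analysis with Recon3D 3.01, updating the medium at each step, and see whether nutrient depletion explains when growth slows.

Growth predicted by default Recon3D 3.01 on this medium relies on a sink that supplies triglyceride. The model cannot make its generic acyl groups, so closing that sink stops growth at every time step.

Close sinks, demands and all uptake except DMEM components and oxygen. Add a reversible reaction turning one each of stearoyl-, palmitoyl-, oleoyl- and octadecadienoyl-CoA, an assumed ratio, into four Rtotal-CoA. Make the Rtotal, Rtotal2 and Rtotal3 forms interconvertible. Confirm that every donor can be made, that biomass forms, and that closing all uptake leaves no ATP or carbon production. Then run your time course.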